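Protein that flows through a nickel column is readily assumed to have lost its histidine tag. Yet fusions with positively charged peptides can escape with the tag attached, possibly because it is hidden. Treating the extract with sarkosyl improves binding. In general, capture requires a handle to be accessible as well as present.

**Worked case**

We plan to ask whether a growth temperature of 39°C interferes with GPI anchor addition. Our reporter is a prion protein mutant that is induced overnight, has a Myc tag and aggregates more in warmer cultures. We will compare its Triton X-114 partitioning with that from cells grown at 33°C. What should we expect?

The anchor is the handle, and the detergent phase is the column. Aggregated mutant partly escapes capture, probably because its lipid is enclosed. The warmer culture may therefore show more aqueous protein even if anchoring is unchanged, suggesting a defect that does not exist.

Denature both lysates in 3 M guanidine for 45 minutes before the first separation. A difference due to masking should disappear, although this is a qualitative test.

Sarkosyl can wait to be removed until the end, but guanidine must go before anchors are verified with the phospholipase PIPLC, which fails at about 0.5 M. After diluting to that level, separate and remove the aqueous phase. Dilute the 50 µL detergent phase to 600 µL, then digest with and without enzyme and compare losses from detergent.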